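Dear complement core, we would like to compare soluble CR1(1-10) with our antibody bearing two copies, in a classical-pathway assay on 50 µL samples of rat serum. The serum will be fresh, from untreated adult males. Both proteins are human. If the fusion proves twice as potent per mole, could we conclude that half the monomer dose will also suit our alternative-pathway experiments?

Antibodies induced against human protein are an obvious concern, but your rats will never have received any. What troubles us is carrying a multiplier for linked binders from one target surface to another. Linkage pays most where both ends can attach together, so simple addition on one surface says little about the next.

Classical convertases rest on C4b, whereas alternative ones occupy groups of C3b that your fusion may straddle. Halving the dose could inhibit much more than you intend.

We would not draw that conclusion. With human serum, two CR1(1-10) units on an antibody can give 6- to 12-fold higher alternative-pathway potency, probably by binding C3b bivalently, despite merely additive classical activity. Those figures cannot be assumed for rats. Please order both assays. We will run both proteins on each plate at equal serum dilution, extend the fusion series to both plateaus, and report a molar IC50 ratio for each pathway from which to choose your doses.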